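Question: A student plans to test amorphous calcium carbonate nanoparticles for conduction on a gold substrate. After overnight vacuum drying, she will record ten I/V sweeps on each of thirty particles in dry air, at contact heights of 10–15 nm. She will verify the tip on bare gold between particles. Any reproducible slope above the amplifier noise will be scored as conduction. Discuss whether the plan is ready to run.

Model answer: Loss of the tip's conductive coating is the familiar hazard, but the repeated checks on gold would expose it.

The difficulty is that the specimen is treated as the only possible path between two closely spaced conductors. A test built on that assumption counts current from any other path as a positive, and excluding one such path doesn't exclude them all. Here, 10–15 nm rules out direct tunnelling from tip to gold, which reaches a nanometre or two. Nevertheless, leakage can make insulating particles appear conductive at up to about 20 nm, even when they are dry and the curves reproduce. She could score thirty false positives.

The plan is therefore incomplete. The leakage is unexplained, and findings differ among laboratories, some of which have far lower limits. She must determine the height at which her own setup can tell an insulator from a conductor.

She should prepare vaterite and gold reference particles that span and exceed the sample heights, with identical substrate, drying, tip type and settings. For every sweep she should record h = z(tip in contact) − z(substrate), fit G = dI/dV near zero bias, and plot G against h. The cutoff is the height above which vaterite gives only noise while gold still gives a high G.

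Only sample slopes above this cutoff may be attributed to the particles. If all lie below it, she should state that current was observed but could not be distinguished from tip–substrate leakage, and go on to test thicker, continuous pieces of the same material.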